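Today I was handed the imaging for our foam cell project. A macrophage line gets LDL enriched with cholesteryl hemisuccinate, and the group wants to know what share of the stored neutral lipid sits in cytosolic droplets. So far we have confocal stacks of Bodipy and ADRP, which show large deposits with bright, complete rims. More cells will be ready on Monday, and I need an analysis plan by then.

The hemisuccinate is what catches my eye, because it may impair lysosomal processing. With this cargo, ADRP can ring lipid that appears to be mainly endolysosomal, so counting rims could misassign most of it. Our current stacks support only "ADRP-decorated neutral lipid structures", with endolysosomes likely.

On Monday I will load for 48 hours in serum, watch viability, and include native LDL as a baseline and acetylated LDL for true droplets. The essential addition is LAMP-2, stained together with Bodipy and ADRP. I will draw profiles across the rimmed deposits in single slices, using a ring threshold that leaves the control droplets negative. LAMP-2 peaks on both sides of the core will mean an endolysosome, however good the ADRP looks. Only ADRP without a LAMP-2 ring will count as a droplet.

For each cell, I will divide each class's summed volume by total Bodipy volume, listing double-positive and unresolved structures separately. Other labs' results are mixed, so I should check our assignment by electron microscopy, looking for a bilayer around trapped lipid.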